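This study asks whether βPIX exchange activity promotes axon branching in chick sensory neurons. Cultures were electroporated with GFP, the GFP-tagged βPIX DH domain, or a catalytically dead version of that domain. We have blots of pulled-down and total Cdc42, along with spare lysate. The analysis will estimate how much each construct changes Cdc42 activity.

The customary analysis divides wild type by mutant, but that hides any shared effect. Myosin II inhibits Dbl-family exchange factors through their DH domains, so even a dead fragment may displace endogenous factors and raise Cdc42-GTP.

We will therefore divide each construct's pulled-down/total Cdc42 ratio by that of GFP alone. Similar increases at matched expression will suggest a noncatalytic effect. Because findings differ between laboratories, we will check displacement directly by precipitating endogenous βPIX with an antibody binding outside the DH domain and looking for less myosin IIB per unit of βPIX.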